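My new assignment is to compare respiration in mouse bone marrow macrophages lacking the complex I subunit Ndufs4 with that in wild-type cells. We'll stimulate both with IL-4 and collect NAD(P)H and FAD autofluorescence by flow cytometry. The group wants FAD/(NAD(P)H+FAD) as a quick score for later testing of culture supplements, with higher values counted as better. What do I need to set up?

I first need to know whether higher really means better. That idea fits acute inhibition, but these macrophages will have lacked the subunit all along. Some chronically impaired lymphocytes show a raised ratio while respiring less. Labs haven't all found the same thing, so I'll test the direction in our macrophages.

I'll prepare both genotypes with and without IL-4 and match them by surface markers and scatter. After 45–60 minutes in glucose-free medium at 37 °C and 5% CO2, I'll take live-cell medians for each channel, add oligomycin at a starting dose of 10 µM, and read again. Parallel aliquots with 10 mM glucose will show how much the fuel alone shifts the score.

If stimulated wild-type cells don't gain NAD(P)H, I'll troubleshoot dose, stimulation and viability. If both genotypes gain it, ratios alone won't establish a defect. If knockouts start with higher ratios and only wild-type cells respond, our score might reward impairment. I'll compare it with oxygen consumption before we use it on any supplement.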